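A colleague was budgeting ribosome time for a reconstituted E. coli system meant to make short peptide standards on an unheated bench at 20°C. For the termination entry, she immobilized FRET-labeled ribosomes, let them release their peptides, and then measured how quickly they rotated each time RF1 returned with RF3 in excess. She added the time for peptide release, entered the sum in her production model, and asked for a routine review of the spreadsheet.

The termination entry needs remeasuring, since it may be about ten times too small. Every peptide made involves a fresh termination, after which the ribosome apparently must undergo slow activation before rotating. Her ribosomes had finished that step before she began timing. The half second needed for release does not cover it, and extra RF3 will not shorten it.

She should deliver RF1 and saturating RF3 to complexes bearing peptidyl-tRNA and measure from first binding to rotation. Six-minute recordings at 10 frames per second, with dyes surviving about 300 s, will preserve the long dwells. As a cross-check, she should run bulk turnover with excess complexes and saturating RF3, then divide active RF1 by the initial release rate. The two times should be similar.

Meanwhile, reasonable placeholders are 30 s for very short products and 15 s for 13 residues. Support is limited to short peptides and one stop codon, so she should test her own templates. Warming to 30°C is also worth trying, as it should bring the wait to about a second.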